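Some fly neurons never turn red, although they carry a recombination reporter and receive everything meant to switch it on. The reporter sits inside a native gene, and the cells possibly silence both together. Counting red cells could therefore miss recombination that really happened.

Any indicator with an additional prerequisite can stay off while the process it reports is running.

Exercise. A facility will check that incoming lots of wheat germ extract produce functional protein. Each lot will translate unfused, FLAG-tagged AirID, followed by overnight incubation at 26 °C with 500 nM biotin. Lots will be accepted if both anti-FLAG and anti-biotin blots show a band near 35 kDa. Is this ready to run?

Solution. Making active enzyme matches recombination, and the anti-biotin band matches red fluorescence. The additional prerequisite is that the enzyme can receive the label. The resemblance is one of logic only, since nothing is silenced here. As written, the rule would reject good lots.

Unfused AirID leaves no detectable biotin on itself under these conditions, even when active, perhaps because suitable lysines are inaccessible. Experience with BioID, TurboID or labelled AirID fusions does not carry over. Keep the FLAG blot, but add ATP and an AviTag protein of distinct size to the biotin incubation. Accept a lot when that protein is labelled clearly above a matching no-template reaction.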